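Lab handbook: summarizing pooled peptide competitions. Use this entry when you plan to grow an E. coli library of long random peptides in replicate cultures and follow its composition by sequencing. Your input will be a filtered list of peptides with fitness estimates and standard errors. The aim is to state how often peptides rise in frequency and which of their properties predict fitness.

Statistics taken straight from this list can be skewed and falsely precise, because one family of near-identical relatives can supply about a fifth of its entries.

1. Cluster by amino acid mismatches first, since relatives can survive read filters and recur across replicates.
2. Record sequence and family totals, so readers can see how much independent evidence exists.
3. Calculate hit rates and intervals from each family's most precise member, so that each family votes once.
4. Fit regressions with family as a random effect, since relatives may share a fitness, and confirm them with one member per family.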